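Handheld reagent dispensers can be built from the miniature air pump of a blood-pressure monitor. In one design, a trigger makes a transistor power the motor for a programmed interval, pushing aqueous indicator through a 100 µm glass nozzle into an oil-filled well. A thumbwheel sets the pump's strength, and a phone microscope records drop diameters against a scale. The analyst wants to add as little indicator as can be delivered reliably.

Set the thumbwheel to maximum and begin at 10 ms. Shorten the interval in 1–2 ms steps, sizing replicate drops with V = πd³/6, and keep the briefest setting that fires consistently. Reduce strength if the nozzle jets.

A gentler drive seems finer but can roughly double the minimum dose. The likely cause is that the motor must build enough pressure to overcome the meniscus, and a weak drive does so dependably only with longer pulses. Pumps differ, so confirm the advantage by repeating the sweep at a lower strength.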